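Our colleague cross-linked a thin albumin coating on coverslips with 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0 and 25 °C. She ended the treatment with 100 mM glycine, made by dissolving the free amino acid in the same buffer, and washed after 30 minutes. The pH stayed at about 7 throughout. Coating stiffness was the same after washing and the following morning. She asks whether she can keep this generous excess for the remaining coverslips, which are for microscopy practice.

Yes, she can keep it. A generous excess becomes questionable when the amine is supplied as a hydrochloride. With lysine hydrochloride, for example, each increase in amine is an equal increase in chloride, and the salt can slow the reaction with glutaraldehyde even though the final color is unchanged. The same concern applies to free-base lysine neutralized with hydrochloric acid. Those cases call for timed readings across several concentrations, with a control matched for salt.

Her reagent is free glycine dissolved directly in buffer. Near pH 7 it is almost entirely a zwitterion with no net charge, and it brings no chloride with it. Her excess therefore carries no matching load of salt, and a sodium chloride control would have nothing to match. Nor is there any reason to borrow a lower dose meant for lysine hydrochloride.

She should carry on with the ordinary procedure.

1. Dissolve the glycine in the working buffer as before, and confirm that the pH is close to 7.
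2. Cross-link every coverslip for the same time at the same temperature, staggering the starts if handling is slow.
3. Bring the glycine to a final concentration of 100 mM, making sure that each coating is fully covered.
4. Rock gently for 30 minutes. Check the pH along the way, since dilute phosphate has little buffering capacity.
5. Remove the liquid to aldehyde waste and wash with several changes of fresh buffer. Quenching is never instantaneous, and washing removes leftover reagent and soluble products.
6. Compare stiffness after washing and the next day on one coverslip from each batch.

Her stable stiffness readings already indicate that the quench and wash together do what she needs. If the coatings are later used with living cells, she should also measure residual aldehyde directly. For microscopy practice, the protocol can go ahead unchanged.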